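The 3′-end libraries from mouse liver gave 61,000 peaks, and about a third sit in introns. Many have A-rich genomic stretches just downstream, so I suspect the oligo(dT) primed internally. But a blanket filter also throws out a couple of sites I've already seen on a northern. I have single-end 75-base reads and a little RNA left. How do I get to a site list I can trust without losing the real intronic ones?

Flag the A-rich peaks, then rescue those with independent evidence. Internal priming is likely, but real sites can sit beside genomic A runs too.

- Merge ends within about 25 bases and require support in at least two libraries.
- Flag sites with six consecutive As, or seven in ten, immediately downstream.
- Rescue flagged sites that match PolyA_DB's 3′READS data, which largely avoid internal priming, or liver direct RNA sequencing.
- Keep the others as provisional if they have a poly(A) signal 10 to 35 bases upstream, ideally with a terminal exon and a coverage drop in public liver RNA-seq.

Don't rescue on untemplated As alone, since the primer supplies those. To check your thresholds, plot signal position for each group. Real sites give a sharp peak about 20 bases upstream, as annotated ends do, while artefacts give a largely flat profile. Your northern sites should survive, though a band only locates an end roughly.

Spend the remaining RNA on 3′ RACE with an adapter ligated before reverse transcription, since one ligation of 0.5 to 1 µg can serve many PCRs. Test a dozen rescued or provisional sites, including the northern ones, plus a few rejects. If there is too little RNA, report the confident and provisional lists separately and check that your conclusions hold on the confident set.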